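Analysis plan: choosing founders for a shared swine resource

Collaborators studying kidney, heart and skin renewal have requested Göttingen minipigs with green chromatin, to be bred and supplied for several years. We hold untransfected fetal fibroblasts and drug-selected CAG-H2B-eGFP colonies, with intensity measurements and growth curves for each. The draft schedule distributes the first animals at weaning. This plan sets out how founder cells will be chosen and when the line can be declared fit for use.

**Candidate cells.** The existing colonies will serve only as an intensity reference. Good growth and healthy weanlings cannot exclude the severe nerve degeneration associated with CAG-H2B-eGFP, which appears in pigs at around three to five months. We will derive new cells with promoterless IRES-H2B-eGFP knocked into the ACTB 3′ untranslated region, a design compatible with adult health and fertility.

**Selection.** About four days after delivering Cas9 and the donor, we will sort the positives, anticipating roughly 2%, and expand them singly. Primers outside the homology arms will be used to establish correct junctions and heterozygosity. We will favor uniform nuclear signal and will not rank by brightness. Around half the reference intensity is ample.

**Primary endpoint.** Distribution will wait until founders and offspring show normal gait at monthly examinations through one year. Any animal with tremor, ataxia or hind limb lameness will receive prompt veterinary assessment, with brain, spinal cord and muscle examined at necropsy.

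**Interpretation.** Lower expression probably explains the better health, but this is unproven, and fibroblast intensity may not reflect neurons. We will claim no safe threshold.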